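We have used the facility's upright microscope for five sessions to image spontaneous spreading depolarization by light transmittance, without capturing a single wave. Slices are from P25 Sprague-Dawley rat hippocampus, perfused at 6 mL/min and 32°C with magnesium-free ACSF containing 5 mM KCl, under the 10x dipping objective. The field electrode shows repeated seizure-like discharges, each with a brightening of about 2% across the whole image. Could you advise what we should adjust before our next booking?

Most likely the problem is the preparation. In this solution, submerged rat slices give seizure-like discharges but rarely spontaneous spreading depolarization, even when young and well perfused. The 2% brightening fits seizure-related swelling, whereas spreading depolarization gives a much larger change travelling at a few millimetres per minute.

I would switch to mouse slices, raised on mesh so solution flows above and below. Most should then give a wave within an hour, whereas few do with flow over the top only. Keep your solution, temperature and flow rate. If you need rats, use a true interface chamber with a dry objective, or trigger waves with KCl. The species difference is not well understood and rates may vary between labs, so establish these conditions on your own rig before booking again.

You could also miss waves outside the small 10x field. Switch to a 2.5x or 4x objective, acquire for the full hour at 1 to 2 frames per second with exposure and gain fixed, and divide by a baseline image. Record DC-coupled in CA3, where waves usually start, looking for a negative shift of several millivolts followed by minutes of silence. If your existing traces show uninterrupted discharges, waves probably never reached the electrode.

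Begin the next session with a positive control by puffing 1 M KCl onto CA1 in a spare slice. A visible wave confirms both tissue and optics. If spontaneous waves remain rare, the same puff is a dependable way to study propagation, though it cannot tell you about spontaneous initiation.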